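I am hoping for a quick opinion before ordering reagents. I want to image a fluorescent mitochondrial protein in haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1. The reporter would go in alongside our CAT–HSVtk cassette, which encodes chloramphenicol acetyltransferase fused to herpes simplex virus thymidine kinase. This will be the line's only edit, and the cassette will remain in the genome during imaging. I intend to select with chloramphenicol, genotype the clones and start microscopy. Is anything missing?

Your plan is complete. The difficulty with this strain and cassette comes when someone wants to remove the marker and has to kill the cells that retain it. Ganciclovir, the standard choice, only slightly slows Ha1 carrying CAT–HSVtk, so that job is done with 10 µg/mL 5-fluoro-2′-deoxyuridine.

You are keeping the cassette, which means that step never arises. Your selection relies on the CAT portion, which inactivates chloramphenicol and lets transformants grow. The thymidine kinase portion serves to make certain other drugs toxic, and you will be adding none of them. Whatever lies behind the weak response to ganciclovir, your experiment does not call on that response.

Transform the cells, let them recover, and select with chloramphenicol under your normal conditions. Isolate clones and do the integration PCR you already intended. Then grow the correct clones for microscopy, with untransformed cells alongside as the usual reference for autofluorescence. Order the chloramphenicol and your genotyping primers, and proceed as you described.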